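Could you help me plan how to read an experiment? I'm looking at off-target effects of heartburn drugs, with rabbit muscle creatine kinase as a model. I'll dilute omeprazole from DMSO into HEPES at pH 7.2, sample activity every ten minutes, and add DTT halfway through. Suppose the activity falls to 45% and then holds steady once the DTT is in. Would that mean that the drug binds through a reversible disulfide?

It would show only that inactivation had stopped. On purified Giardia triosephosphate isomerase, DTT halts unacidified omeprazole's effect without restoring activity or thiols, so check for that risk in your kinase.

Run DTT-free and drug-free tubes alongside, and look for activity to climb after 5 mM DTT. Take protein before and after 15 minutes of reduction, spin, desalt, and count thiols with 1 mM Ellman's reagent in 5% SDS against matching drug-free samples. If both measures recover, call the modification reversible. If neither does, treat the kinase as still modified.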